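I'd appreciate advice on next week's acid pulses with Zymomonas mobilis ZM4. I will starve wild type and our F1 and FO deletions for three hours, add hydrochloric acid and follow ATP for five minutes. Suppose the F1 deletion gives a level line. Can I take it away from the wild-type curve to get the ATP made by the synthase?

Each curve reflects all of a cell's ATP production and use, so a level line can reflect more than a missing synthase. Starved ZM4 without F1 is flat after acid, yet its fold rise is weak even on glucose, which needs no synthase. Without FO, it responds to both.

Pulse a parallel portion of every starved strain with 5 mM glucose, comparing absolute ATP per biomass before and after. A smaller rise to a lower level than wild type flags an impaired blank. Subtract neither deletion, and call the wild-type rise consistent with synthase activity.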